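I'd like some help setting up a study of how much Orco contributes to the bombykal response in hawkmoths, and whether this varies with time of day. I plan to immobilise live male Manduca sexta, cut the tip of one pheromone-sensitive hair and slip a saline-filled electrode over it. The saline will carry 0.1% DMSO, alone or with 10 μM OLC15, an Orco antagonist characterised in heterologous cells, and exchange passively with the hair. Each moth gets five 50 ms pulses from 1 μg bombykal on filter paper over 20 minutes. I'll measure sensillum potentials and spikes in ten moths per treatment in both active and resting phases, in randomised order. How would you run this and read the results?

Let's start with delivery, since an antagonist that never arrived would make Orco look dispensable. For a hair roughly 300 μm long and a diffusion coefficient near 500 μm²/s, we get about 90 seconds, against a 20-minute recording. The electrode holds microlitres and the hair picolitres, so supply won't run out. Binding to lymph proteins and membranes could slow entry, but it would need roughly a tenfold delay to spoil the whole series. With the tip open and the reservoir replenishing losses, partial block early on is likelier than outright failure.

Could the response itself run down? We have 50 ms pulses about five minutes apart, so adaptation should be modest, and the DMSO group tracks any drift.

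We can therefore run it as planned, with a fixed equilibration of a few minutes and dim red light for the active phase. We should score sensillum potential amplitude, initial spike frequency, late firing and spontaneous activity separately, then test the treatment-by-phase interaction across moths. Suppression of firing evoked by the Orco agonist VUAA1 in separate hairs would confirm drug action. A reduced initial response would support a role in primary transduction, whereas reduced late or spontaneous firing alone would point to control of excitability. Either effect measures the OLC15-sensitive share, which may understate Orco's total contribution.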